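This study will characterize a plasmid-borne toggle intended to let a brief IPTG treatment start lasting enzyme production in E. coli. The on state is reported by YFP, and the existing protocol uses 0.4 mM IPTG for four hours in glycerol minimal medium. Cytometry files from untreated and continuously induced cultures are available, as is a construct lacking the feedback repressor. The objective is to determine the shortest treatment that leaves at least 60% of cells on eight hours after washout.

The conventional analysis would locate the 60% crossing on a time course at 0.4 mM. This can overstate the minimum severalfold, because a concentration that sustains induction need not switch cells quickly. At five times the dose, a requirement of hours can fall to about half an hour. Support for that magnitude is limited, so it will be measured for this circuit.

Concentration and duration will therefore be treated as crossed factors: 0.4, 1, 2 and 4 mM by 15, 30, 60 and 240 minutes. Cultures will be washed twice and grown without inducer for eight hours, spanning several doublings. Untreated cells will define the YFP threshold. Conditions will be excluded if growth is impaired or the construct without feedback remains on.

For each concentration, the endpoint will be the shortest duration reaching 60%. The range will be widened until a plateau or toxicity appears, and intervals near the boundary will then be narrowed. Persistence will be verified under production conditions. Every reported minimum will carry its concentration, switched fraction and scoring time.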